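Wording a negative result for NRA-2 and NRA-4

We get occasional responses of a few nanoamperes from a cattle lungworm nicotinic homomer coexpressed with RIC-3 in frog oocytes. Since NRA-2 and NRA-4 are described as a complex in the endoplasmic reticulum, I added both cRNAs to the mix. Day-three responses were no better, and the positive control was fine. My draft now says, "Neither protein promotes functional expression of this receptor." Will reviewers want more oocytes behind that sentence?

More oocytes with that mix cannot justify it, because you have only tested the pair. NRA-2 and NRA-4 can each rescue a weak receptor and yet lose most of that benefit when injected together. Being partners in the worm does not guarantee that they cooperate when overexpressed in a frog cell.

Run four groups from one batch: receptor and RIC-3 with nothing further, with NRA-2, with NRA-4, and with both. Add a separate EMC-6 group if you have the clone. Use 12.5 ng per cRNA in 50 nL, and equalise total RNA with an unrelated transcript so that load cannot explain a difference. Measure responses to 100 µM acetylcholine in 12 to 15 cells per group on day three, alongside your positive control.

If one protein helps, reproduce that in another batch and adopt it. Use the pair only if it gives more current than the better protein does singly. The outcome depends on the receptor, and few have been examined; the pair can benefit receptors that already work. For now, write only that adding both together did not improve responses.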